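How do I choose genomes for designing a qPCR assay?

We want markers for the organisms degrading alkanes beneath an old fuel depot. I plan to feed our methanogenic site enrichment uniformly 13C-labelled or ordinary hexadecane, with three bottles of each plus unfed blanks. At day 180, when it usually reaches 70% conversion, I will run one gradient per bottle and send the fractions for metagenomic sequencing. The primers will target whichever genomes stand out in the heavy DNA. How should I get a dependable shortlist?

Your shortlist depends most on comparing bottles that have degraded similar amounts of hexadecane, and day 180 may not give you that. Labelled cultures can fall many weeks behind, far more than ordinary isotope effects suggest. A true degrader could then carry too little label to stand out, while differences in growth stage distort your ranking. Your primers would inherit those errors.

First, treat 180 days as the unlabelled time only. Allow up to 360 days for the labelled incubation, and move the sequencing booking accordingly.

Second, track methane if you can. Conversion equals the moles of methane in a bottle minus those in the blank, divided by 12.25 times the moles of hexadecane supplied. Stop each treatment as it reaches 70%.

Third, if tracking is impossible, assign each bottle its own date. Use days 162, 180 and 207 for ordinary hexadecane, and days 189, 252 and 306 for labelled hexadecane. The latter are 1.05, 1.4 and 1.7 times your normal duration, covering anything from no delay to a substantial one. That coverage is worth losing same-day replicates.

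Fourth, measure methane or remaining alkane before extracting anything. Choose the labelled and unlabelled bottles closest in conversion, preferably near your target, even if their ages differ by months.

Fifth, shortlist genomes enriched in the labelled heavy fractions relative to the corresponding fractions of the matched control. Be wary of candidates that appear only after methane has levelled off, since they may have acquired label by cross-feeding. Then design primers against the best-supported candidates and check their specificity.

This slowdown has little published evidence behind it and no established cause, so do not apply a fixed correction. The dates above are planning choices. Record how your enrichment behaves on both forms of the substrate, and return to a single harvest date if the curves overlap.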